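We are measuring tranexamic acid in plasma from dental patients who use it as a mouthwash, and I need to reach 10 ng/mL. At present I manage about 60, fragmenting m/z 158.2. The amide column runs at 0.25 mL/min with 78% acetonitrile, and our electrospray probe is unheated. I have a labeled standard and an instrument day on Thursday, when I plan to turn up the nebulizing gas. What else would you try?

Look for m/z 199.3 in a full scan of the peak coming off your column. That is the drug's acetonitrile adduct, and it may be far stronger than 158.2. Extra nebulizing gas could raise the total signal while wiping out the ion you currently select.

Spend Thursday morning recording both intensities at several gas and pump settings. Include 0.1 mL/min with nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. If the adduct remains the main ion, make 199.3 → 95.1 your quantifier and 199.3 → 123.2 your qualifier. Both are more selective than plain solvent loss. Move your labeled standard to its adduct as well, freeze the settings and use area ratios.

You could gain severalfold, although little is known about how well this transfers between instruments. In the afternoon, check that both precursors give consistent slopes, matrix factors and concentrations in stronger samples. Then calibrate the better one down to 10 ng/mL, accepting that limit only if plasma replicates show accuracy within ±20% and a CV of 20% or below.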